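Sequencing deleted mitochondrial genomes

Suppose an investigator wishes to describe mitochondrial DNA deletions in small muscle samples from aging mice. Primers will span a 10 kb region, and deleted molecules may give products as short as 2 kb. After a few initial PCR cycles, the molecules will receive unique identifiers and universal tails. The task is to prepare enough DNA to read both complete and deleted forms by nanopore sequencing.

Separating the sizes first seems prudent, but it consumes material, and short products do not inevitably displace long ones. With pre-amplified, tagged HIV-1 proviruses, four ten-cycle rounds with bead cleanups give ample DNA for sequencing and retain bands from 700 bp to 10 kb. For a different target such as mitochondrial DNA, a small comparison should determine the schedule.

Prepare a tagged sample containing known long and short templates, and divide it in two. Amplify one portion with LongAmp Taq and universal primers in four rounds of ten cycles, extending for ten minutes at 65°C. Between rounds, purify with 1.0× beads and transfer 10 µl of the 30 µl eluate to fresh mix. Amplify the other portion for 40 continuous cycles with the same extension time. Measure both yields and inspect the bands on a gel.

If the continuous run supplies enough DNA with the long product present, use it, since it is simpler. If only the divided run does, use four rounds on the unfractionated muscle samples. If both fail, try limiting dilution first.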